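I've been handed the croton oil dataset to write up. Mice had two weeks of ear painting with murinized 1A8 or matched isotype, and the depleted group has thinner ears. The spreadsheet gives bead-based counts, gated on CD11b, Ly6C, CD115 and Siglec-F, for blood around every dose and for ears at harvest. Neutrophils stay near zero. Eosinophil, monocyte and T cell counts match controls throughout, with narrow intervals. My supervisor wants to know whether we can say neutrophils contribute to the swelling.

What else could have changed those ears? With repeated murinized 1A8, my concern would be a monocyte increase in blood and skin accompanying an otherwise excellent depletion. When that happens, two populations have moved and either might explain the phenotype. I would then need to repeat the work with something shown to leave monocytes alone, perhaps rat 1A8.

Here, though, the monocyte columns match the inflamed controls in both compartments. They are absolute numbers, so the shrinking leukocyte total isn't distorting them. The intervals are tight enough to exclude a material shift, and the bleeds cover the whole course. The neutrophil loss is believable too, since the gates never relied on Ly6G.

That leaves me no reason to request another cohort. I'll make the ordinary comparison of ear thickness between groups, with the mouse as the unit, and give the difference with its confidence interval. The cell counts will go in the adjoining panel. I'll tell my supervisor that the data support a neutrophil contribution to swelling in this model.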